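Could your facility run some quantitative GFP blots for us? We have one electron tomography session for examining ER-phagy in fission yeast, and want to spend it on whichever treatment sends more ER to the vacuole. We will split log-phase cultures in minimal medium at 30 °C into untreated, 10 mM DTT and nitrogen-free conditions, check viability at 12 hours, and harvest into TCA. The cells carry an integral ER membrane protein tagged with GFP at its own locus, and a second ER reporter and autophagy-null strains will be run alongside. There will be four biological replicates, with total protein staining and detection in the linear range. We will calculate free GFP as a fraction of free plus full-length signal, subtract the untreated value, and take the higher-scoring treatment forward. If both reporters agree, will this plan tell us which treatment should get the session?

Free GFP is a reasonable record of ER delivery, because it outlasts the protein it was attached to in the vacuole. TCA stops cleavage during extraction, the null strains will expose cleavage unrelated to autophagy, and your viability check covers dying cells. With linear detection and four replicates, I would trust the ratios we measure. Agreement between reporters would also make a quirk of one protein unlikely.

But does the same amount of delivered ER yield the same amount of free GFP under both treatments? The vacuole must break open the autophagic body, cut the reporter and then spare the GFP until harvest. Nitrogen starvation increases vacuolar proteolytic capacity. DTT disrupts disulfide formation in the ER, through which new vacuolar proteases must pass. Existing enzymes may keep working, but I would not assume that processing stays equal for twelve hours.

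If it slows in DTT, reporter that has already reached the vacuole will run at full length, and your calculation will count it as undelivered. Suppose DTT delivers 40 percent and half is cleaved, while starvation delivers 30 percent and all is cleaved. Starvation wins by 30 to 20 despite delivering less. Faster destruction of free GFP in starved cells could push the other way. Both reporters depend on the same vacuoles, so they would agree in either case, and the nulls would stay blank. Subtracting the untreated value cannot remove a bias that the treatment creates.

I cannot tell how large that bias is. Would a wide lead for starvation be safe anyway? Only if I could put a floor under the fraction of delivered reporter that gets cleaved in DTT, and nothing in your design measures that. A vacuole that receives little ER and one that receives plenty but barely digests it can give the same lane. A lower DTT score would therefore leave the ranking unresolved, even if the gap looked convincing.

You need a measure of arrival that does not depend on cutting. GFP fluoresces whether or not it is still attached, so image an aliquot of each culture at twelve hours with a vacuole marker. Divide background-corrected vacuolar fluorescence by whole-cell fluorescence and subtract the untreated value. Acid dims GFP, and the treatments may alter acidity differently, so briefly neutralize vacuolar pH before imaging. The result is still an estimate, since it misses any GFP already destroyed.

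We can run the blots to show whether each treatment causes autophagy-dependent processing, but they cannot make the choice alone, even with both reporters agreeing. Give the session to the treatment that shows more vacuolar delivery in the images.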